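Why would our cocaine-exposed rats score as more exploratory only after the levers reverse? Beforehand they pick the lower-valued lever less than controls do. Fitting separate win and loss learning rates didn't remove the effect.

Most likely they're perseverating, and your analysis is scoring it as exploration. After reversal, the model's values cross over quickly while habit fades slowly, so a rat that keeps pressing the old lever is now choosing the lower-valued option. The same stickiness makes it look less exploratory beforehand, when its favourite lever is the better one, whereas general randomness should raise both scores. Separate win and loss learning rates don't fix that, because they change how outcomes update values and don't capture repeating a press regardless of outcome. Nor does keeping only late trials, since habit can outlast the crossover by dozens of trials.

The quickest check is to split the post-reversal exploratory choices by direction: how often each rat picks the old lever when it's valued lower, and the new lever when that's valued lower. Report both denominators, as the second will be small. An excess confined to the old lever, especially in runs despite losses, suggests habit or slow relearning. Plot this per rat, along with the probability of staying after wins and losses.

Then add a choice kernel, a decaying trace of recent choices with its own weight and fitted decay rate, and fit both phases together. That captures a slowly built habit better than a bonus for the last press alone. Include a fixed lever bias too, and fit hierarchically if you can. I'd expect the group difference to move into the kernel and the exploration difference to shrink.

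If they reach the new lever and keep drifting back, that can still be habit, or they may be holding the new contingency poorly. Relapses at the start of sessions would suggest the latter, and you can model it by letting values decay towards their pre-reversal levels between sessions. Lapses scattered throughout, with long latencies or omissions, point more to disengagement and call for a lapse parameter.

Whichever model wins, simulate from it to confirm that it reproduces both halves of your effect. Also simulate groups differing only in stickiness, then only in inverse temperature, on your own schedule, and check that your analysis tells them apart. If it can't, report a "lower-value choice rate" with both interpretations, alongside perseverative and regressive errors. I'd only call it exploration if a difference in inverse temperature survives these checks.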